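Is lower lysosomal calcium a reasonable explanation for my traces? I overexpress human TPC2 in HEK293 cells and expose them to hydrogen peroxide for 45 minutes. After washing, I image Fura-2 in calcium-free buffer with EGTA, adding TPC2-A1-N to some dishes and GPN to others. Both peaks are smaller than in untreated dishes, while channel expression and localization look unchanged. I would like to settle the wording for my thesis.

**Best answer:** Yes, partial store depletion is the reasonable reading. Less luminal Ca²⁺ means less driving force, so the same channels release it more slowly.

Store size becomes a poor guide to the agonist response when the pretreatment also makes the channel easier to open. This happens with mammalian TRPML1, where sustained oxidation can lower the GPN peak through leak while raising the ML-SA1 peak, even in overexpressing cells. You are stimulating TPC2, which lacks that oxidant activation, so you have no reason to invoke it for your agonist response.

Subtract each trace's baseline, then divide the mean peroxide peak by the mean untreated peak, separately for each compound and each experimental day. If both ratios stay below one, write that the reduced TPC2 response is consistent with a smaller releasable lysosomal Ca²⁺ pool.

Keep the words "consistent with," because you have not measured the lumen and GPN can draw on ER calcium too. These traces also leave open how peroxide lowered the store.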